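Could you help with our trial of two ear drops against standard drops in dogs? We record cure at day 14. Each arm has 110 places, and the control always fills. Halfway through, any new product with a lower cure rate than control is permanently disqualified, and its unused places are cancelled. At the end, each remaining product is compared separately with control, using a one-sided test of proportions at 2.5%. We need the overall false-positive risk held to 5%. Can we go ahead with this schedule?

Yes, your usual analysis is appropriate, subject to the ordinary check of its error and power.

Dropping causes trouble when an expected-loss rule can close an arm that looks good and still select it, or close a control that started badly. Familywise error can then rise even at a fixed total, probably because those early estimates are never corrected. The remedy there is to enlarge the first stage before tuning early stopping.

Your dropped products can never win. The control and surviving products also get exactly the dogs and tests they would have had anyway. Any false claim in your trial would therefore also have occurred without the halfway review. Two valid tests at 2.5% keep familywise error at or below 5%, and your review can only remove claims.

I would proceed as follows.

1. Put the disqualification rule, the exact form of the test and the cure definition in the protocol. Specify the expected control cure rate, the improvement worth detecting and your power target.

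2. Simulate 5,000 trials with 110 dogs per arm and identical cure rates. Count how often either test succeeds. This checks any approximation in your test, with a standard error of about 0.3 percentage points near 5%.

3. Simulate the improvement you hope for, including the review at 55 dogs per arm. A useful product can occasionally trail by chance and be lost, so calculate power with that rule included. Increase the group sizes if power falls short.

4. Confirm the final design on a fresh set of simulations.

5. Run the trial as written. Test each surviving product at 2.5%, and report the counts for all arms, including any that was disqualified.

You have no need to postpone the halfway review to protect the false-positive rate.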